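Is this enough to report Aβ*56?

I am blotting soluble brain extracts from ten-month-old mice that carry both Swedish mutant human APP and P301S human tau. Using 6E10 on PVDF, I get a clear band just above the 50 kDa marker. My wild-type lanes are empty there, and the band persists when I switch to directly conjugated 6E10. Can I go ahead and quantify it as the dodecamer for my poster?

First run matched extract from a mouse with P301S tau but no human APP beside yours. Such tissue can give a 6E10 band near 55 kDa, which neither wild-type lanes nor direct conjugation would expose. Confirm with a human tau blot that this control has at least as much tau as your samples. If it shows the band, exclude yours from Aβ totals until identified, without subtracting the control. Cross-reaction with tau is plausible but unproven, so check whether tau immunodepletion removes the band while mock depletion leaves it.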